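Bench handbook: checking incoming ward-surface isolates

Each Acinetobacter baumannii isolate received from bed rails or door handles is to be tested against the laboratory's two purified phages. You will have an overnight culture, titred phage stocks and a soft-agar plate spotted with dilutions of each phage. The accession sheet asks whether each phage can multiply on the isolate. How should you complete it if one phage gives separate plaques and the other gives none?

Accept the isolate as a host for the phage that gives plaques. Test the other in broth before completing its entry, because some phages replicate in liquid on A. baumannii strains that look resistant on agar.

1. Secure an indicator, a strain on which this phage makes countable plaques. It may differ from the strain used to grow the stock. Without it, you cannot see the progeny and a negative means nothing.
2. Put 60 µl of overnight isolate culture into each of three tubes of 6 ml LB, with phage at 10^4 plaque-forming units (PFU)/ml. The low input makes new phage easy to recognise.
3. Set up three controls. Phage alone measures carryover, the isolate alone reveals any phage of its own, and phage with a known host shows that the assay works.
4. Shake all tubes at 180 rpm and 37°C for three days, passing 1:100 into fresh LB at 24 and 48 hours. These transfers reduce non-replicating phage to about 1 PFU/ml or less.
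5. Treat the last cultures with chloroform to kill the cells, or filter them if the phage is sensitive to it. Count plaques on the indicator. Do not judge by cloudiness, since a turbid culture can still be making phage.
6. Resolve doubtful results. If the isolate alone gives plaques, identify those from the test tubes by PCR. If just one replicate amplifies, start again from the original stock, as that tube may contain a mutant or contaminant. If the known-host culture fails, troubleshoot before scoring.
7. Measure suppression separately if it is requested, because replication does not prove it. Follow optical density at 600 nm for ten hours with and without phage at one PFU per cell, watching for clumps that distort readings.
8. Complete the sheet. Enter "replicates in liquid" when counts greatly exceed both 1 PFU/ml and the phage-only control, and the isolate alone gives no plaques. When the phage is lost despite thriving on the known host, which is common, enter "no infection detected".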